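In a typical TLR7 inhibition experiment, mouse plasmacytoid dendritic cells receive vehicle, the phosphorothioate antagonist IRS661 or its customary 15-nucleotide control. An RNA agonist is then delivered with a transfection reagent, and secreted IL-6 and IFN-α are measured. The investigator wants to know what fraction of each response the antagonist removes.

Let V, A and C be the stimulated responses with vehicle, antagonist and control, each minus the unstimulated vehicle baseline. Because cells can react to any added oligo, write C = V + d, where d is the control's net contribution.

Control-referenced inhibition is then 1 − A/(V + d), whereas vehicle-referenced inhibition is 1 − A/V. A positive d exaggerates inhibition, and a negative d understates it.

Each cytokine has its own d. Limited evidence indicates that the customary 15-mer can boost agonist-driven IL-6 while barely moving agonist-driven IFN-α, although it can induce both by itself. One reassuring readout therefore cannot establish inactivity.

It follows that you need a better candidate and a direct test. Use a fully phosphorothioated 20-mer scramble of IRS661 without the inhibitory motif, CpGs or guanine runs, with both oligos at 1 µM. Cross all three treatments with medium, transfection reagent and complexed agonist. For every cytokine, require baseline secretion without agonist and C/V close to one across independent cultures. Finally, calculate both inhibition estimates and confirm that they agree.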